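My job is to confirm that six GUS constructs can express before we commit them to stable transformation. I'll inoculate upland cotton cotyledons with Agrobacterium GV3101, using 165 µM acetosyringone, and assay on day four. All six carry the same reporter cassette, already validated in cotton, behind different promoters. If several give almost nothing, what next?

A defective reporter is the obvious worry, but this cassette is validated. What remains is that the test depends on living cells receiving foreign material, and their reaction to delivery can be mistaken for a property of the cargo. Blood vessel cells express good plasmids poorly, probably because they defend themselves against the DNA.

Here I risk discarding good constructs because of their carrier. I can't blame defence, though: cotton's best-expressing strain also provokes it most, and the ranking is unexplained.

I'll retest all six in LBA4404, expecting very roughly tenfold more activity than GV3101 gives and fourfold more than EHA105, with three seedlings each and a matching promoterless control. LBA4404 and Silwet L-77 both stimulate wound transcription, so any promoter that must stay quiet until stressed gets assessed in EHA105 with 0.01% Tween 20.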